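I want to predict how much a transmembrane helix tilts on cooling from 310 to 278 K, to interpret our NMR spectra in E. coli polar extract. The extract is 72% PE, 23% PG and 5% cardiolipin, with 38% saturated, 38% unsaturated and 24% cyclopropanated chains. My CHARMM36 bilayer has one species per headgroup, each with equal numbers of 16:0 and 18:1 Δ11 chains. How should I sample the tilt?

Fix the bilayer first, because tilt responds to thickness. Yours is 50% saturated and lacks the minor chains that hinder packing. It may thicken or partly gel on cooling, straightening the helix artificially.

Rebuild it with 72% POPE, 23% PG carrying two cy17:0 cis-9,10 chains, and 5% cardiolipin carrying one cy17:0, one oleoyl and two 16:0 chains. Leaving saturated chains off PG brings saturation down to 39%. The oleoyl chains (18:1 Δ9) are deliberately non-native: their kink lies nearer mid-chain than that of Δ11, which offsets the missing variety.

Other labs report mixed results with this substitution, so test it without peptide against a full-composition bilayer at several temperatures, with microsecond replicates at 278 K. Compare the values and temperature slopes of area, thickness and trans dihedral fraction. A bend at the cold end warns of ordering, although up to about 0.02 nm of extra thickness is expected.

Then insert the helix at several starting angles and check that the tilt distributions converge. If lipid sorting around the helix matters, use the full composition throughout.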